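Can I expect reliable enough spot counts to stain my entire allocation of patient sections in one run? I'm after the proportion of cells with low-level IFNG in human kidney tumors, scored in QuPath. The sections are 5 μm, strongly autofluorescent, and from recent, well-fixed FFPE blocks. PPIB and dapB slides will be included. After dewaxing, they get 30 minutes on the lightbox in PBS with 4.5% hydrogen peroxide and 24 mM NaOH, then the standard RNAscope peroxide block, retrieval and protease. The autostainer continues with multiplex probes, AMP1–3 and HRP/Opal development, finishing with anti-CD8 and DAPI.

The lightbox bath is there to bleach autofluorescence, but the RNA sits in it too. Sodium hydroxide at 24 mM exceeds what ordinary PBS can buffer, and alkali promotes cleavage of the RNA backbone. Illuminated 4.5% peroxide adds oxidative damage to bases and sugars. All this lasts thirty minutes, before any probe has bound. Protein epitopes often tolerate such treatment, so CD8 could look excellent on a section that has lost much of its detectable RNA.

Recent, well-fixed blocks give me good starting material, but crosslinks won't exclude hydroxide or peroxide. RNAscope tolerates some fragmentation, yet it still needs several adjacent probe pairs bound to make a spot. A cell with two IFNG spots easily becomes a cell with none, which directly lowers the proportion being measured.

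The later peroxide block is brief and not alkaline, and it belongs to the established workflow along with retrieval and protease, so I would leave those alone. Protease can weaken CD8 staining, but that would not erase IFNG spots. The Opal dyes arrive after bleaching and are safe from it.

Would the controls protect the run? The dapB slide reports background, not loss. PPIB is abundant enough to remain positive after substantial damage, and with every slide bleached I would have nothing to compare it against. Even an obvious failure would show up only after the allocation was spent.

Dropping the bleach leaves real autofluorescence, which QuPath could count as spots. However, that can often be handled optically, whereas destroyed transcripts cannot be recovered.

I would not stain everything as written. I would omit the alkaline bleach and put IFNG in a far-red Opal channel, where tissue background is usually lower. I would first run that version, with PPIB and dapB, on a few sections from one strongly autofluorescent block. If PPIB is strong and dapB scores essentially blank in that channel, I would stain the rest. If background still produces spots, I would hold the rest until a quencher applied after development clears it on those test slides.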